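A pharmacologist who mixes a drug with liver enzymes and later finds half of it gone would naturally assume that half was metabolized. But greasy compounds can go missing with the enzymes idle, possibly by sticking to surfaces. For unknown reasons this loss differs between preparations, so a borrowed control can mislead. Measuring the products is more direct.

The difficulty is a general one. When several processes feed one number, calling it by the name of just one makes that one look too large.

Cancer research offers a case to try.

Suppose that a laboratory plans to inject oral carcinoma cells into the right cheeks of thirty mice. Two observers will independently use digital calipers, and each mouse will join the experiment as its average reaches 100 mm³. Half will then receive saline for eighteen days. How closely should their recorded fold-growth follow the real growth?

Expect it to fall far short. The jaws close on muscle as well as tumor, just as the missing drug includes more than metabolism. Cheek measurements have a further quirk that the analogy cannot predict: above roughly 200 mm³, they usually read low. For illustration, growth from 25 to 500 mm³ might be recorded as 100 to 380, turning twentyfold into less than fourfold.

A second observer is no rescue, even blinded, because a cheek that measures 100 mm³ can hold almost no tumor. The laboratory should take CT scans before assigning groups and let software calculate the excess tissue over the mirrored healthy cheek. Entry, stratification and growth ratios should all rest on scans. Otherwise, it should randomize on a fixed day after injection and leave fold-change out.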